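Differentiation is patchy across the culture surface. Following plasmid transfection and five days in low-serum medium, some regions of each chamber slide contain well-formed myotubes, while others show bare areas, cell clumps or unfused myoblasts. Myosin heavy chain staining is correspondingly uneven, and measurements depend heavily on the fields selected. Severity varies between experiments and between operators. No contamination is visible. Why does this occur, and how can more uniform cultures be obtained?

The likeliest cause is uneven seeding, especially given the operator dependence. Fusion depends on local density, so sparse areas stay unfused while crowded ones clump or peel. Prepare one single-cell suspension, remix it between chambers, and use the full recommended volume to limit meniscus effects. Avoid swirling, and rest slides level for 15 to 20 minutes before incubation. Start differentiation at an agreed confluence, around 90%.

Poor attachment comes next, because myotubes grip glass badly. Coat the entire surface with laminin at 10 to 20 µg/mL or dilute Matrigel, and change medium gently, one chamber at a time, so that nothing dries. Local transfection toxicity can also leave holes, so dilute complexes into medium before adding them.

To distinguish these, photograph the same positions after attachment, after transfection, and before and after staining, including an untransfected chamber. Patchiness from the outset indicates seeding, loss only in transfected chambers indicates toxicity, and late gaps indicate detachment or rough washing. If detachment persists, switch to tissue-culture-treated polymer slides or fix a day earlier.

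For measurement, tile each chamber or image predetermined positions, and report the fraction of nuclei within multinucleated, myosin-positive cells alongside nuclear density. Pool the fields into one value per chamber.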